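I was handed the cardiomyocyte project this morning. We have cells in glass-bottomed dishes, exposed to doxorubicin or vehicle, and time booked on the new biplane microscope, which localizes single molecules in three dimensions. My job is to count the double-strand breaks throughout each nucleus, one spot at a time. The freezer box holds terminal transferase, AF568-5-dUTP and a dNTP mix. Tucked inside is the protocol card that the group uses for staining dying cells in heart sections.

Most people would start with the card, which uses plenty of natural dNTPs as spacers and an hour of incubation. I would probably get convincing spots that way. But what about the ends I wouldn't see? A dying nucleus has ends to spare, whereas I need dye on each one. TdT seems to take natural nucleotides much faster than bulky fluorescent ones, so it can build a completely dark tail. Better axial resolution cannot recover that end.

My priority is therefore the fraction of ends labelled, and brightness can wait. After pre-extracting, fixing and washing, I'll cover each glass well with about 100 µL of TdT buffer containing 50 µM dye-dUTP, just 10 µM dNTPs and about 4 µL of kit enzyme. Then I'll leave it for 12 hours at 37 °C in a dark box with plenty of wet tissue. Three PBS washes and a 30-minute block follow, with antibodies last.

How far do I trust those numbers? They come from qualitative tuning in a single lab, and the competition is an inference. I can't even tell whether 10 µM means each dNTP or all four. I'll begin with the total, then vary concentration and time across equally damaged dishes. I want background-subtracted counts to flatten while a dish without enzyme stays nearly empty.

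I also need evidence that my spots are double-strand breaks, since other free 3′ ends can react. Overlap with Ku should rise after an hour of 200 ng/mL neocarzinostatin. In a dividing control line, it should not rise after four hours of 1 mM hydroxyurea. I'll scatter one channel's clusters within each nuclear volume about 20 times, divide the real overlap count by the scattered mean, and compare with untreated cells.

Finally, I'll report detected clusters per nucleus for drug and vehicle. Even a plateau won't prove that I caught every break.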